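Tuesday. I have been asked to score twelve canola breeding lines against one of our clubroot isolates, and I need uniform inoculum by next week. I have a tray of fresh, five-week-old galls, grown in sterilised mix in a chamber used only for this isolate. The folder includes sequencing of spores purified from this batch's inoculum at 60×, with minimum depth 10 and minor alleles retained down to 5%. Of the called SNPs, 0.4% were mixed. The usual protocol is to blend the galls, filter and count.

A clubroot gall can contain several genotypes, while each infected host cell is probably dominated by one. That is why, given field material, I would digest fresh galls, wash individual intact cells and raise an isolate from all the spores in each. Those isolates usually come out nearly pure and take much more readily than single spores.

Is there a mixture to separate here? The inoculum scored 0.4%, within the acceptance limit of about 1%. Coverage was above 40×, and the filters kept mixed calls, so the low figure is meaningful. A label saying "single-spore isolate" would not have satisfied me, but this is a direct measurement. The plants have since grown in clean mix, away from other strains. Picking cells would cost at least five weeks to reach a standard that this material already meets.

I will blend the galls, filter, count the spores and give every line the same dose, including a susceptible control. My report will call the isolate nearly pure and state that the scores apply to this isolate.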